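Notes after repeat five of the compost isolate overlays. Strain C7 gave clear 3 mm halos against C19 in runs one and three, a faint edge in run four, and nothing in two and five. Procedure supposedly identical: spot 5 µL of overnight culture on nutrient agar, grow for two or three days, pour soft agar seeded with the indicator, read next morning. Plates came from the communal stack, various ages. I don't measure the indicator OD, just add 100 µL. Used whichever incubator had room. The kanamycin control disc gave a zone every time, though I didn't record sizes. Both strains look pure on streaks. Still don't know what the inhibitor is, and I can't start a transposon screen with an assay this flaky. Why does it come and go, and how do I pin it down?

My best bet is that C7 makes a modest amount of inhibitor, and my uncontrolled conditions push it above and below detection. The kanamycin disc is probably too strong to reveal that drift. I'll fix these, likeliest first:

1. Production time and temperature vary. Two versus three days could matter a lot, so I'll use one incubator and a fixed time.
2. Indicator density varies, and heavy lawns hide weak zones. I'll seed exponential C19 at a final OD600 of about 0.005 in 5 mL of 0.7% agar cooled to 45°C.
3. Plate depth and dryness affect growth and diffusion. I'll pour my own 25 mL plates and use them within a week.

To separate these, I'll cross two versus three days, both extremes of the incubator temperatures, and two indicator densities tenfold apart, in duplicate, with a few old plates alongside. I'll measure every halo, including kanamycin. If both zones shrink, the lawn or plate is suspect, while losing only C7's points to production. If halos stay faint, I'll try diluted nutrient agar or longer growth.

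Spotting proteinase K beside the colony before overlaying will start on identity, since a notched halo indicates a protein or peptide, though no notch won't exclude one. I'll start the screen after three consecutive clear runs using colonies picked as I would the mutants.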